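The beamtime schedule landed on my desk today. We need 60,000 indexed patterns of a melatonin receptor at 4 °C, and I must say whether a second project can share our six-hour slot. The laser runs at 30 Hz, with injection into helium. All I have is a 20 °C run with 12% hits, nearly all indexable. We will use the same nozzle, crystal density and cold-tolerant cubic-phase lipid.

The hours depend on indexed frames per shot in the cold. Copying the warm yield gives about five hours and shuts out the second project, but assumes an unchanged stream thickness. Cooling may stiffen the lipid so that it comes out broader and accumulates in lumps instead of being cut off by the pulses. That extra thickness could about double our hits.

Our warm occupancy is λ = −ln(0.88) = 0.128 crystals per shot. For a stream r times wider, I expect a single-crystal yield of y = rλ exp(−rλ), and a collection time of 60,000/(30y) seconds. With r = 2, y is about 0.20 and we need just under three hours. That already allows for overlaps lowering the indexed share of hits.

I cannot promise this on such sparse evidence. I will confirm that our mixture stays cubic, get r from dozens of beam-on widths at each temperature, and then replace y with the indexed yield from ten cold minutes. The second project gets a provisional two hours, subject to that check.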